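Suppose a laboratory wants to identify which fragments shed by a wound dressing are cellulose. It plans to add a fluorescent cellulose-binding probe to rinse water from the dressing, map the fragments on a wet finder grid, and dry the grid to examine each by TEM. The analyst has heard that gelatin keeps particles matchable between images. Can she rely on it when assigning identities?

**What could go wrong without gelatin?**
GFP-labeled bacterial cellulose nanocrystals move and often clump on drying from water. If her fragments do likewise, she could call the wrong ones cellulose.

**How dependable is gelatin?**
At 1%, it permits matching of those nanocrystals. For dressing debris, it is only a promising candidate.

**How should she choose?**
She should prepare identical grids with and without 1% gelatin, warming both mixtures alike, and map about 20 spots on each before drying. She should adopt gelatin if TEM shows more fragments in place and unclumped, with adequate contrast.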